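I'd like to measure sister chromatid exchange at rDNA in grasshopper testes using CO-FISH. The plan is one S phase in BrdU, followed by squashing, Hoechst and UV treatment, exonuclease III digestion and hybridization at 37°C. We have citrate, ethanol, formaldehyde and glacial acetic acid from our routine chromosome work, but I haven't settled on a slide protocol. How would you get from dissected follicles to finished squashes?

Best answer: Choose by what the preparation does to DNA, since your readout depends on which strand has been damaged. Reagents often do more chemistry than they were chosen for, and the products get attributed to the sample. In peptide mass spectrometry, for example, amine bases added to set the pH can bring in trace aldehydes, which turn some peptide into misleading heavier forms.

For you, the candidate is acetic acid. It helps tissue spread, but probably also breaks DNA, giving exonuclease III a start on either strand. Probe could then land on the wrong sister, inventing exchanges or masking them.

In Drosophila testes, the customary 45% acetic acid squash fixative can give BrdU-independent signal after only 4–5 minutes. I would suspect it in grasshoppers too, although the fly recipe needs validating there. Swell the follicles in 0.5% sodium citrate for 5–10 minutes, then fix for 4–5 minutes in 13% acetic acid/4% formaldehyde. Squash, freeze in liquid nitrogen, remove the coverslip and dehydrate in ethanol. Carry an animal without BrdU through to imaging. Its slides should be blank, and if they aren't, try less acid while checking that the chromosomes still spread.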